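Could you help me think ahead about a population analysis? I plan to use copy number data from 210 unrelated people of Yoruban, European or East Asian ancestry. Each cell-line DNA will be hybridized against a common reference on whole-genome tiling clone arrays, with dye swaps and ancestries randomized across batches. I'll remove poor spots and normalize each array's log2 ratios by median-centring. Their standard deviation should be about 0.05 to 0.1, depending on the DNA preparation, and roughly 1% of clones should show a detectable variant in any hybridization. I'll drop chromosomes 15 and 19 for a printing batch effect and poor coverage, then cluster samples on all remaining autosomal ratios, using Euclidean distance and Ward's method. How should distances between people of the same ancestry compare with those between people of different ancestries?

Let's put rough sizes on what enters the distance. Ward's clustering works well when many features carry group differences and errors are comparable across samples. Here, about 99% of clones contribute mostly technical variation.

With standard deviations of 0.05 to 0.1, we get a squared difference per clone of about 0.005 to 0.02 between two people. Variants at 1% of clones, with shifts around 0.4, add roughly 0.003. Most common variation is shared across populations, so perhaps a tenth of that, 0.0003, reflects ancestry.

Uniform, independent noise would add a nearly constant distance, and we might still recover groups. But our noise varies with DNA preparation, and these arrays typically carry a GC-related wave whose amplitude differs between samples. An amplitude difference of just 0.02 root mean square adds 0.0004, already matching ancestry, and larger differences are plausible here. Median-centring leaves that wave, dye swaps don't reliably cancel it, and randomization only stops it tracking ancestry.

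We should therefore expect heavily overlapping distances, with same-ancestry pairs closer by only a percent or a few on average. The main branches will probably reflect wave and DNA quality. To recover ancestry, we should correct the wave by GC regression or loess, then cluster on CNV calls or recurrently variable clones.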